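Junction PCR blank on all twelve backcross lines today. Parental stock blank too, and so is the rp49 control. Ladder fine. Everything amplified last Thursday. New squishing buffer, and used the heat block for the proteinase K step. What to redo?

Redo the proteinase K inactivation first. My best bet is that the heat block didn't get the samples hot enough, and surviving enzyme destroyed your polymerase. With rp49 blank too, this says nothing about your lines.

Reheat the existing preps at 95°C for 10 minutes in the thermocycler, then spin down. Run rp49 with fresh master mix on a couple of them, neat and diluted 1:10, alongside last Thursday's DNA (or any good template) and water.

- If the neat reheated preps work, it was probably inactivation, and you can use them for the junction PCR.
- If only the dilutions work, suspect an inhibitor in the new buffer, especially excess EDTA.
- If only the old DNA works, remake the buffer and squish fresh flies.
- If the old DNA fails too, check the cycler program and replace the polymerase, dNTPs and working primers.

The usual buffer is 10 mM Tris pH 8.2, 1 mM EDTA and 25 mM NaCl, with proteinase K added fresh to 200 µg/ml. Use 50 µl per fly, incubate for 30 minutes at 37°C and 5 minutes at 95°C in the cycler, and take 1 µl per 25 µl PCR. Keep all twelve lines going until they're genotyped.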